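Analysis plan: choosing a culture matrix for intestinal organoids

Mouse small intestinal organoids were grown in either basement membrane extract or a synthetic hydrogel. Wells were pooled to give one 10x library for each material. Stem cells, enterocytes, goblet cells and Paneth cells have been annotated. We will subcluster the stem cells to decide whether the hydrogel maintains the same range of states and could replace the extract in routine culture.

A quick analysis could reject the hydrogel for inducing a new stem cell state that actually reflects library preparation. The mouse genes Cmss1 and Cdk8 sometimes increase across an entire library and pull its cells into separate clusters. Conventional mitochondrial, ribosomal, sex and dissociation filters leave both in place.

We will therefore withhold them from the variable features, together with Gm42418, Malat1 and the conventional sets, after confirming their annotation. Their counts will stay in the dataset.

To detect similar genes, we will first contrast hydrogel with extract in each of the four cell types. Any gene with an absolute log2 fold change above 1 and the same sign in all four will be inspected. Isolated, unrelated genes will also be withheld. A coherent pathway will remain, since a matrix could affect every lineage.

The case against the named genes is only observational, so PCA and clustering will be run with and without the exclusions. A hydrogel-specific state must keep coherent markers after exclusion, and recur in replicate libraries, before it determines our choice.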